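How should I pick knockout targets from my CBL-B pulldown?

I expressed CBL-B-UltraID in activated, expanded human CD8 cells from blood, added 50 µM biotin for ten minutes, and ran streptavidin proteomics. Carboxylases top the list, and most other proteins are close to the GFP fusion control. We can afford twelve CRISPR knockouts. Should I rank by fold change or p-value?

Neither ranking is safe yet, because you probably captured little beyond background. A pulse that works in cell lines can fail entirely in expanded primary T cells. Redo the labeling with 500 µM biotin for 16 hours, or roughly 2 hours if you need temporal information. Stay in your usual biotin-containing medium, as starvation can stress the cells, and rinse away excess biotin before lysing. Those numbers are only a starting point, so confirm by blot that signal exceeds an unsupplemented culture. Then choose targets repeatedly enriched over your GFP fusion.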